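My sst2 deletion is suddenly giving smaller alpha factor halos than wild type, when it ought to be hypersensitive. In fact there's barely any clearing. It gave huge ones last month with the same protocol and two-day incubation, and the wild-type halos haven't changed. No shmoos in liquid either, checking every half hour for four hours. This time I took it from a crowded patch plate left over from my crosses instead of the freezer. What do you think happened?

You most likely picked up diploids or MATalpha cells from the crossing plate, and neither responds to alpha factor. A sterile suppressor is the runner-up, since pheromone from neighbouring patches strongly selects for resistance in sst2 cells. Your unchanged wild-type halos clear the pheromone.

1. Streak the freezer stock and repeat the halo with three single colonies. I'd expect the huge halos to return.
2. If you want the cause, run mating-type PCR and tester matings on several colonies from the patch. Both MAT bands indicate a diploid, MATalpha alone means the wrong haploid, and a MATa nonmater suggests a sterile mutation.
3. If the frozen stock also fails, verify its mating type and deletion, then use an earlier vial.

Retire the patch plate and recheck anything else you took from it.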